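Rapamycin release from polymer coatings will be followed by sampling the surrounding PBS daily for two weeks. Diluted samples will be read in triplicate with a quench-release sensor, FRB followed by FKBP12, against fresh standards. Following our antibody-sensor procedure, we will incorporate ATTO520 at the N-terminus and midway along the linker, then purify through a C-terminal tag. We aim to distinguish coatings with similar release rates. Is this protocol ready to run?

The sampling is sensible, but the labelling has been carried over from a protein that moves differently on binding. A modification that lowers resting fluorescence improves a sensor only if the binding movement reverses it. When the protein changes, that condition has to be established afresh.

Double labelling does help some antibody sensors. In the FRB–FKBP12 chain, however, a mid-linker dye reduces the response, possibly because the two dyes remain mutually quenched after rapamycin closes the complex. The standard curve would span a narrower range of fold change, and a given relative reading error would become a larger concentration error. Fresh standards cannot recover that precision. Coatings that really differ could be reported as indistinguishable, particularly since even the better design brightens only about 1.5-fold.

Please revise the construct before starting the two-week series. Remove the linker's amber codon and keep the one in the N-terminal tag. Retain the domain order, because FRB has four tryptophans to FKBP12's one and belongs directly after the dye, separated by about eight flexible residues. Join the domains with about fifteen more. Then titrate rapamycin against 0.5 nM of this singly labelled sensor, with a solvent control, and dilute the coating samples onto the steep part of its curve, which should lie at a few nanomolar.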